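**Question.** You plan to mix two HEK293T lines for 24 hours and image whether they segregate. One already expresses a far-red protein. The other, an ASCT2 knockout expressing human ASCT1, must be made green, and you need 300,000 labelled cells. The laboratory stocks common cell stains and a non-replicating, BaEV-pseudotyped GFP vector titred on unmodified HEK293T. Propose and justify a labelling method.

**Model answer.** Bleed-through is the usual concern with two colours, but green and far-red are easily separated.

More important is that the only figure for performance comes from cells unlike the target. When a benchmark owes its success to something the real sample lacks, it overstates what that sample will deliver. In sequencing, a culture-adapted avian reovirus gives plentiful viral reads, possibly thanks to its higher titre, and so sets expectations that field isolates fail to meet.

Unmodified HEK293T is the favourable benchmark here, since its titre largely measures entry by ASCT2. Dosing the knockout from it would leave most cells dark, and the few green ones would be too scattered to reveal segregation.

It does not help much that ASCT1 is a reported alternative. Human ASCT1 supports BaEV-mediated fusion well, yet on its own gives an effective vector titre about 1,000–6,000 times below nominal. At MOI 3, only around 0.05–0.3% of cells turn green. With 50% recovery, collecting 300,000 would mean sorting at least 200 million, and doubling the dose would hardly make that practical.

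Since the experiment lasts only a day, I would stain the knockout with a green tracking dye, wash it thoroughly, and confirm on a spare well that the signal lasts 24 hours. If a permanent label were needed later, I would deliver GFP with a VSV-G envelope, which does not depend on ASCT2.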